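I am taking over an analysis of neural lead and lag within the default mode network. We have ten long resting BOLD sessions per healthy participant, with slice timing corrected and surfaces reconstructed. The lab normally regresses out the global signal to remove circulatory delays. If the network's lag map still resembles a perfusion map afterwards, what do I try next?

Slice acquisition order could fake a lag, but that is already corrected.

The cleanup assumes that the delay belongs to one removable signal. When a delay belongs to the place being measured, however, every signal from that place inherits it, and better subtraction of one leaves the rest untouched.

In this network, each patch of cortex converts neural activity into BOLD through its own vessels. I'm tempted to shift the global regressor separately for each voxel, but the network's own fluctuations would still emerge late from slow patches. I would then call those patches neural followers, with added confidence.

My working view is that resting lags mostly reflect local hemodynamic response speed, more than blood making its way across the brain. Even a synchronous trigger can reproduce the pattern, so neither form of regression should be expected to erase it. The evidence is thin and other labs' results are mixed, which calls for a check.

I'll return to the unregressed data, isolate the network with spatial and then temporal independent component analysis, and map lags against its own time course. After centering, I'll correlate that with the global lag map across sessions. If they agree, I'll subtract the global lags as an approximate correction, noting that they may contain some neural timing too.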